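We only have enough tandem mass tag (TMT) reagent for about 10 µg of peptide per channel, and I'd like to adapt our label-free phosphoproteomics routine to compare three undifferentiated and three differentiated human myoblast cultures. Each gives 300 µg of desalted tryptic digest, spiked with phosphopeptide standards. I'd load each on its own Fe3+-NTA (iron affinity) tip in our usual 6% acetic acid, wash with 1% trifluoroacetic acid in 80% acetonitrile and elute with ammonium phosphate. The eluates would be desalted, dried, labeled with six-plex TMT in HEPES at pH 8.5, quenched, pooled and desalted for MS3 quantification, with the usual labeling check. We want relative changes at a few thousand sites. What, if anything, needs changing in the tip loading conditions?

My reporter intensities will reflect how much of each phosphopeptide survives its own tip and then gets labeled. The reagent, however, is consumed by every amine in the eluate, so the loading conditions matter if they let through too much ordinary peptide or lose phosphopeptides unevenly.

Phosphopeptides are typically around 1–2% of a digest, so I expect at most about 3–6 µg from 300 µg, and less after losses. That fits a 10 µg allowance unless contaminants roughly match or outweigh them.

Could loading in acetic acid cause that? At 6% it is about 1 M, giving a pH near 2.4. Most carboxyl groups are then protonated while phosphates retain a charge, which is the discrimination I need. Some acidic or hydrophobic peptides will still stick, but what reaches the labeling reaction depends on the wash too. The 1% trifluoroacetic acid protonates carboxylates much more completely, and the 80% acetonitrile disrupts hydrophobic binding. A harsher loading buffer would largely duplicate that work. The wash may cost some weakly bound phosphopeptides, but that loss is already part of our label-free routine, and labeling afterward cannot alter what binds.

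Ammonium phosphate could be a problem, because ammonia competes for TMT and residual salt or acid can shift the pH. However, the eluates are desalted and dried before they meet the HEPES. If carryover or unexpectedly high peptide mass did compromise the reaction, the usual labeling check would show it.

Separate tips could also create an apparent change through unequal recovery, since pooling comes after enrichment. The standards go in before the tips, so they should reveal a poor tip or a general recovery difference between the two cell states, and the three cultures per group capture random variation. A site could rise because its protein rises during differentiation, but that affects interpretation under any loading buffer. As for depth, six pooled eluates from 1.8 mg of digest should comfortably supply a few thousand sites.

I find no reason to change the loading conditions. I will load in the usual 6% acetic acid and run the rest as planned.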